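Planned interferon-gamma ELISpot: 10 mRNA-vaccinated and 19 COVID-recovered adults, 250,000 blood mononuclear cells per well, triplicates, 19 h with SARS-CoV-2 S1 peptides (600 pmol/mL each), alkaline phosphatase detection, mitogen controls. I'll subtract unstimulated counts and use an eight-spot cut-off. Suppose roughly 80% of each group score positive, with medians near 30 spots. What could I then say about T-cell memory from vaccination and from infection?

I'll start with what else the peptides might stimulate. Memory cells raised against common-cold coronaviruses can recognize SARS-CoV-2 spike, but the better-conserved sequences lie mainly in S2, and I am using S1. My median of 30 spots is 120 per million cells, nearly four times the cut-off. To explain that, cross-reactivity would have to be both common and substantial against the less conserved half of spike, in a 19-hour assay that allows essentially no expansion. It might tip an occasional borderline donor over eight spots, but it is unlikely to produce 80% positivity.

Next I consider what comes with the peptides. A concentration of 600 pmol/mL is roughly 1 µg/mL for a 15-residue peptide, which is an ordinary dose. Any DMSO used to dissolve the pool would normally end up at a few tenths of a percent or less, too little to suppress the response much, and I can match it in the unstimulated wells. Those wells also share the medium, membrane, antibodies and substrate, so subtraction covers their background. Cells are washed away before detection, making their own phosphatase an unlikely source of spots. Nothing here should manufacture a peptide-dependent response of this size.

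I could therefore say that both vaccination and infection left detectable S1-reactive, interferon-gamma-producing T-cell memory in most participants, at similar median frequencies of about 120 per million blood mononuclear cells at the times sampled. With groups of 10 and 19, that shows broad similarity rather than equivalence. It applies to S1 only, since infection also primes responses to other viral proteins, and a negative well does not establish that a donor lacks memory. The assay does not measure protection or durability, but the straightforward reading that both routes generate T-cell memory stands.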